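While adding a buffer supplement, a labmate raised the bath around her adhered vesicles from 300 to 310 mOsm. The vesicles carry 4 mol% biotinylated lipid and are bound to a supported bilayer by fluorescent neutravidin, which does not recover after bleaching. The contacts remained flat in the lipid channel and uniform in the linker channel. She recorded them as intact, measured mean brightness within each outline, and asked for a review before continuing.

Compare the osmotic step with the threshold for opening blisters before interpreting the brightness. The pressure jump must exceed about c√(k·kBT), in which c is the density of bonds, k is their stiffness and kBT is thermal energy. For biotin-neutravidin contacts, expect almost no blisters at around 25 mM of added sugar, and substantial fracturing at 100–150 mM.

Above the threshold, a failure to recover from bleaching would be a poor guide to where the linkers end up. Blisters stretch bonds and can sweep them aside intact, leaving dark holes that are small and peripheral in crowded contacts. An average over the whole outline would then mix adhered membrane with empty regions.

Her step was only 10 mOsm, well short of what this dense layer requires, and the flat lipid images agree. There are no blisters to drive the bonds sideways, so her interpretation is sound. She can keep one outline per contact, subtract background, correct for bleaching as usual and report the mean brightness of intact patches.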